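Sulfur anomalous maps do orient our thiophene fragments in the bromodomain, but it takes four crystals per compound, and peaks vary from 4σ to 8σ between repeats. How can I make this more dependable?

Your method is working, and some of that spread is expected, since peak heights carry about 1σ of noise. The rest is most likely variable ligand occupancy or data quality. To separate them, divide the thiophene peak by the mean peak for a few well-ordered methionine or cysteine sulfurs. If all the peaks rise and fall together, improve the data. If only the ligand varies, improve the soak.

1. Standardize the soaks. Fix the time, DMSO content and crystal size, using perhaps 20 to 50 mM fragment if solubility allows. Include fragment in the cryoprotectant to prevent washout, and watch for ethylene glycol and DMSO, which can compete for the acetyl-lysine pocket. Cocrystallize poorly soluble compounds.

2. Use a longer wavelength if you can. Sulfur f'' is about 0.7 electrons at 1.77 Å and 0.95 at 2.07 Å, which is near the practical limit in air. An in-vacuum beamline such as Diamond I23 gives about 1.5 at 2.75 Å and is your best chance of needing only one crystal.

3. Spread the dose. Collect three or four 360° sweeps at different kappa or chi angles in 0.1 to 0.2° frames, staying below about 5 MGy in total. Mount with minimal liquid to reduce absorption errors.

4. Merge selectively. Keep Friedel mates separate, apply absorption correction, and retain a sweep or crystal only if it raises the protein sulfur peaks. Selecting on the ligand peak would bias the answer.

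5. Calculate maps consistently. Run ANODE with a refined model lacking the ligand, and choose the resolution cutoff, usually 2 to 3 Å, using the protein peaks.

I'd accept an orientation when the peak exceeds about 5σ at one candidate position and clearly beats the alternative. A persistently weak or elongated peak may mean that the ring binds both ways, so try refining two conformers. For stubborn cases, a high-resolution data set at about 0.9 Å wavelength often distinguishes sulfur from carbon in the ordinary density.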